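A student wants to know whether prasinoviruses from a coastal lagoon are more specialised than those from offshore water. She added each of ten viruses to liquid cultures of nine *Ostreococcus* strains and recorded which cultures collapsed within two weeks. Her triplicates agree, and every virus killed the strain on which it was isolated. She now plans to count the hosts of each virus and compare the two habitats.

**1. Can she compare habitats using this table?**

Not yet. Lysis depends on assay format, and strains that survive in liquid may be cleared in soft agarose. On less susceptible hosts, liquid might miss around half of the plate positives, making generalists look like specialists. That estimate rests on limited evidence and cannot serve as a correction factor.

**2. Why are her controls insufficient?**

Triplicates share the limitations of their format. Highly susceptible isolation hosts tend to lyse either way, concealing the problem.

**3. What should she do first?**

She should run all ninety pairs both ways, since occasional pairs lyse only in liquid. Lysates, starter cultures, light and temperature must match. For plates, she spots duplicate 3 µl drops on growing cells in 0.15% agarose and reads them after seven days. For liquid, she combines 10^6 cells and 10^7 particles per ml and follows fluorescence relative to controls for fifteen days. After repeating disagreements with diluted lysate, she compares habitats separately for each format. A habitat difference seen in only one is assay-dependent.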